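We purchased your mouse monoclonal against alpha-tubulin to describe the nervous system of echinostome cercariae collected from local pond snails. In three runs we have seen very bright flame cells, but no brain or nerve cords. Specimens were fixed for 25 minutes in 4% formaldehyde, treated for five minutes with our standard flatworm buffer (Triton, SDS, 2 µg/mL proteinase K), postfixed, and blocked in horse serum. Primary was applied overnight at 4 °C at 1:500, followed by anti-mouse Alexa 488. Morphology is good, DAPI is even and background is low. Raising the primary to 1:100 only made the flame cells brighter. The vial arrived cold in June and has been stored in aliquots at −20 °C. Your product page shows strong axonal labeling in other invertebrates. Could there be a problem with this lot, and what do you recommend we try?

A faulty lot is unlikely. Flame cells contain tubulin-rich cilia, so their bright staining shows that both antibodies work. We suspect the proteinase K. In schistosome cercariae, even brief digestion often abolishes neural tubulin labeling while sparing flame cells, probably by destroying the epitope in nerves. Echinostomes may differ, so stain one batch at 1:500 with and without the enzyme.

Before restaining, take a confocal stack of an existing slide with the flame cells deliberately saturated, as exposing for them can hide faint axons.

If omitting the enzyme does not help, there are two other explanations:

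- The antibody may not label these axons well. Tubulin antibodies vary in how they reveal flatworm nerves, and results in other invertebrates do not always transfer. We suggest anti-synapsin (3C11, DSHB) for the brain and cords, or rabbit anti-serotonin or anti-FMRFamide for neuronal subsets. Antibodies to acetylated or tyrosinated tubulin are also worth comparing.
- Access to the nerves may be limited, since DAPI penetrates much more readily than antibodies. Rather than digesting longer, permeabilize in 1% SDS in PBS for 20 minutes, then incubate in primary at 1:500 for three days at 4 °C and secondary overnight, with 0.3% Triton throughout.

To distinguish these, co-stain undigested specimens with our antibody and rabbit anti-serotonin, using a far-red anti-rabbit secondary. Clear serotonin-positive cords without tubulin signal point to the marker, whereas absence of both points to access.

If the nerves remain unlabeled, we would base your description on synapsin and serotonin, with phalloidin for muscle landmarks, and retain our antibody for mapping flame cells. Synapsin staining can also be protease-sensitive, so start with two hours in 4% formaldehyde and the SDS step above, without enzyme.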